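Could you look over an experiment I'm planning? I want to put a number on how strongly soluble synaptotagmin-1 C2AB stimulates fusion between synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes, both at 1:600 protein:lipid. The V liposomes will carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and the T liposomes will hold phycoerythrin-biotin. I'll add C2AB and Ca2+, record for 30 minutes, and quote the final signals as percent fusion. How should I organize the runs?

Add a second pair of liposomes with every probe moved to the opposite partner. With C2AB and Ca2+, that exchange lowers content mixing and sharply lowers lipid mixing, so your percentage would depend on where you put the labels.

1. Make all four batches, matching size, protein content and probe loading between orientations.
2. Mix V and T at 0.25 mM lipid each, with 5 µM unlabeled streptavidin outside to block leaked biotin probe.
3. Record both signals together in each orientation, with and without C2AB and Ca2+. Lipid mixing alone cannot demonstrate fusion.
4. Calibrate FRET in both membrane types from 1.5% of each dye down to 0.5%. At 1.5%, a full round of fusion gives only about 20% of the detergent signal.

The comparison reveals a discrepancy without curing it or identifying the correct orientation. If both signals agree within batch variability and content mixing confirms fusion, one calibrated orientation will do for that condition. If the expected gap survives a fresh preparation, report both orientations and call neither percent fusion.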